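One short deletion slightly enlarges aggregates of the yeast prion protein Sup35, yet the difference vanishes when a tagged fragment is added to follow them. The fragment possibly draws in proteins that break aggregates apart. What I take from this reading is that even a sparingly used tracer can change what it traces.

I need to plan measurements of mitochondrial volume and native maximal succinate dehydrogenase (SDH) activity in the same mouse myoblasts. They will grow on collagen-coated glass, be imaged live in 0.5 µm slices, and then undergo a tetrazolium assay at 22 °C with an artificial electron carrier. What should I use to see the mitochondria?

I too will put a tracer into a working structure, where its influence could be mistaken for normal behaviour. My label matches the fragment, and SDH rate matches aggregate size. With a dye, I suspect I would underestimate capacity: in human airway smooth muscle, MitoTracker Green at just 200 nM for 15 minutes reduces the rate, in spite of thorough washing and the carrier.

An expressed tag is the culprit in yeast, but here it is the better candidate, since matrix-targeted GFP doesn't detectably affect the airway cells' activity. I'll express it in my myoblasts and accept it only if 20–30 imaged cells match unlabelled ones in rate. It reports higher volume densities than MitoTracker, so I won't switch labels midway.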